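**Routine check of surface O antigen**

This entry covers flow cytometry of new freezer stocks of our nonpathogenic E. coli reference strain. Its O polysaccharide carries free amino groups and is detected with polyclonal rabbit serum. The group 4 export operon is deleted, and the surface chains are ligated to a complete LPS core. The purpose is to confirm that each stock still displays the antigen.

Live staining can underestimate a polymer held only as loose capsule, as in deep-rough mutants, which may need formalin before washing. Here the chains are covalently joined to LPS and will stay on through the washes. Use ordinary live staining.

1. Grow the new stock, a verified stock and an antigen-negative strain to OD600 0.5, so that growth phase is matched.
2. Wash in cold PBS with 1% BSA to remove medium and reduce nonspecific binding.
3. Add titrated antiserum for one hour at 4°C, since the cold limits growth. Include preimmune and secondary-only tubes to reveal background.
4. Wash away free antibody, then add fluorescent secondary for one hour on ice, covered to protect the dye.
5. Wash and acquire all tubes at the same settings, so that intensities can be compared.
6. Subtract the secondary-only mean to obtain the signal. Accept stocks that resemble the verified one while the negative controls stay negative. Restreak and retest a dim stock, because it may be contaminated or have lost expression.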